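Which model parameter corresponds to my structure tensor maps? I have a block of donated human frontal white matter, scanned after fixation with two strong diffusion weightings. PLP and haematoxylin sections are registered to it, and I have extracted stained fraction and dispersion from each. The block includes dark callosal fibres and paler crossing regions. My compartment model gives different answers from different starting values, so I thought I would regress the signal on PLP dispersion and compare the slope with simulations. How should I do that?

Put all four histology measures, centred, into the same regression with an intercept. Your crossing regions are paler, so PLP dispersion by itself also encodes low myelin density. Either lowers anisotropy, but density additionally nudges the spherical mean. Expect that nudge to hand an unadjusted comparison to "extra-axonal space replaces axons".

Use per-shell l=0 and l=2 invariants as responses. Your target Δy is the adjusted PLP dispersion slope times that measure's 0.1th to 99.9th percentile span. A voxel bootstrap provides its covariance C.

For the simulations, sample about 20,000 realistic parameter sets and vary one parameter, or one opposing pair of fractions, at a time. Model the derivatives' mean μ and covariance Σ against baseline signal, and evaluate them at your intercept. Rank candidates under Δy ~ N(aμ, a²Σ + C), integrating out the signed magnitude a and normalising.

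This hasn't been widely validated, so compare with the unadjusted answer and check the winner's chi-squared mismatch. For true dispersion, the adjusted l=0 slopes should be about zero.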